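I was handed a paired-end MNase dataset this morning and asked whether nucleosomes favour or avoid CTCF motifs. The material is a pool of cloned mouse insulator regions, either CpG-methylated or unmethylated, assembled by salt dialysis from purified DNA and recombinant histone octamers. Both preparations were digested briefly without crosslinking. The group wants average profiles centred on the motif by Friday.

Is there any reason to distrust a normal size filter? There would be with lightly digested native chromatin from cells. There, CTCF-bound sites can give fragments of roughly 122–137 bp that get counted as nucleosomes, and I would follow those separately while mapping the flanks with 162–188 bp. Even that varies between labs and needs checking in each dataset.

But these assemblies were made from DNA and histones. The motifs have no CTCF on them, so it cannot contribute any protection. Dropping the 147 bp class would just throw away good nucleosomes.

I'll use the usual 130–200 bp range, after checking that the digests are comparable and that a plot of length against position shows the range captures the main population. Then I'll count midpoints in 10 bp bins, smooth across three bins and divide each profile by its regional mean. Subject to the normal check for MNase sequence bias, I can read a peak on the motif as a preferred nucleosome position and compare it between methylated and unmethylated templates.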